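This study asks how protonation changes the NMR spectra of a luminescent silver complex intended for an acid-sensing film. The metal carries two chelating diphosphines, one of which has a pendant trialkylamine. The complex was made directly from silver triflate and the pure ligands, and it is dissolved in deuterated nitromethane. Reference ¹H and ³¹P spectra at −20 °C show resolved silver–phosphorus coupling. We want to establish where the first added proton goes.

**Choice of acid.** Triflic acid is a hazard for phosphine silver chloride complexes, because insoluble AgCl can separate and leave the phosphine to be protonated. Cold HCl is worth using in those cases, since extra chloride appears to hold silver in a soluble, phosphine-bound form. The present complex is a triflate salt, and neither it nor the solvent contains chloride. That driving force is absent, so we will use triflic acid in the ordinary way.

**Acquisition.** We will add one equivalent to the chilled solution, avoiding excess, and repeat the reference experiments at the same temperature. We will also collect a ¹H–¹⁵N HSQC spectrum.

**Assignment.** The proton will be assigned to nitrogen if an N–H correlation appears and the neighboring C–H signals move downfield. Silver will be considered bound if its coupling persists in the proton-decoupled ³¹P spectrum. As a routine purity check, we will inspect the proton spectrum for a P–H doublet.

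**Reporting.** We will tabulate shifts and coupling constants before and after addition, with the solvent and temperature.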